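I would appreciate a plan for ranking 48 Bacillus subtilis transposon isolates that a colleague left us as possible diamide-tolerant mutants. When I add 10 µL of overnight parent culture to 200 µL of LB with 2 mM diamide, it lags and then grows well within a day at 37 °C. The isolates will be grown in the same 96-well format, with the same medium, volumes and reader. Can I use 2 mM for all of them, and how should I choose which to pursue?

The usual approach is to reuse the dose that delays the parent in broth, and its flaw appears when that dose is carried onto agar. Scattered cells can fail to form colonies at a fraction of it, probably because diffusion replaces the diamide that a liquid culture would collectively consume. Your isolates will be in liquid, under the very conditions in which you measured the parent. That problem does not apply, so use 2 mM.

1. Streak the isolates on diamide-free antibiotic plates. Start overnight cultures from single colonies, growing the parent alongside them.
2. Prepare LB with 2 mM diamide on the day, since heat and light degrade the compound.
3. Check that the overnight densities are similar, and adjust any that differ. Add 10 µL to each 200 µL well. Take the most care here, because a heavier inoculum shortens the delay and can pass for tolerance.
4. Put at least three parental wells on every microplate. Include medium blanks, and use diamide-free wells to reveal general growth differences.
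5. Follow growth for 30 hours at 37 °C with your existing reader settings. Record when each well reaches OD600 0.5, and mark any that never do as not having reached it.
6. Calculate the mean and standard deviation of the parental times on each plate. Keep isolates that beat that mean by more than one standard deviation. This is only a shortlist, and you should expect most isolates to behave like the parent.
7. Divide each retained isolate's time by the parental mean, and pursue the smallest ratios first.
8. Locate their insertions, build clean deletions, and compare those with the parent at several diamide concentrations. The order may change, and some effects may disappear on rebuilding.

A confirmed result supports diamide tolerance only. Other oxidants and production performance would each need their own tests.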